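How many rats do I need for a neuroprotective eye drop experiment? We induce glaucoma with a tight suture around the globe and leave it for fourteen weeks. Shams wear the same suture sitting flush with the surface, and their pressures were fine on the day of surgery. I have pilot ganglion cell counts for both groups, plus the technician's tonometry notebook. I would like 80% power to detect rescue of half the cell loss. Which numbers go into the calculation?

Open that notebook first, because your target effect depends on the sham mean. Flush sutures often make rat eyes hypertensive after three to five weeks, however normal they read on the day. Your shams may have lost cells too.

Before looking, choose a standard that fits your baselines, for example that 80% or more of a sham's weekly values must fall below 20 mmHg. Examine each time course and document any animals you drop.

Then set d to half the difference between the valid sham mean and the glaucoma mean. For 80% power at a two-sided 5% level, you need about n = 16 × SD²/d² rats per group, using the standard deviation between animals. If injured shams hid a third of the true difference, that formula would ask for more than twice the rats you need. Without follow-up pressures, your pilot cannot give a trustworthy d.

In the main experiment, leave sham loops slack enough to see gaps above the conjunctiva after knotting, and check pressures every week. Order extra animals, since even slack loops sometimes fail.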